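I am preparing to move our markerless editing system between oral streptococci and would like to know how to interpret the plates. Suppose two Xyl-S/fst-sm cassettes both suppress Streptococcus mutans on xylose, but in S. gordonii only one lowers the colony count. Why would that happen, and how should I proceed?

This happens at spxB in S. gordonii DL1: XylR(A7T) lowers counts about a thousandfold, while XylR(A7S) gives essentially no selection. That one residue may be the cause, but altered repression is an untested explanation, and a second mutation from PCR or the new host could be responsible instead.

Choose A7T and sequence the whole cassette after transfer. For a new strain or locus, plate several independent clones with and without 1% xylose, alongside the parent and a working strain. Continue with one that grows normally uninduced and drops roughly a thousandfold or more.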